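Myelin transcripts can turn up in a tube labelled "astrocytes". I've been reading how antibody beads meant for those cells also collect myelin-lineage cells from juvenile mouse brain, probably because the antigen is shared. It takes a second marker to expose the mixture.

I also read that purchased mice may carry Staphylococcus aureus indistinguishable, by standard seven-gene typing, from the strain an experimenter gives them. Residents get scored as successful colonists. Both methods draw a wider circle than their users think, and everything inside receives one name.

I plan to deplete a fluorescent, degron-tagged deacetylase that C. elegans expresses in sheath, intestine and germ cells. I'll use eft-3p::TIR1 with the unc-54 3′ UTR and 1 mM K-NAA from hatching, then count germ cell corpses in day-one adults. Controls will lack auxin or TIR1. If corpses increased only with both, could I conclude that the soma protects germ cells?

My driver is my bead or typing scheme, and "soma" is the name I'd give to everything it touches. If that includes germ cells, I could mistake their self-protection for help from neighbours. My controls would look just the same either way.

So I could say only that depletion increases corpses. This driver can strongly deplete germline protein, probably through low TIR1 expression there. Other labs' findings are mixed, so I need my own measurement. I'll image marked germ cells in the gonad's middle plane, average three distal regions, subtract untagged background and compare with tagged worms lacking TIR1. I'll include untreated worms, since TIR1 can act without auxin. Then I'll compare sun-1p germline depletion with lim-7p sheath and ges-1p intestinal depletion, claiming somatic action only if corpses rise with germline deacetylase preserved, and protection only if more cells die, since slower engulfment by the sheath also raises corpse counts.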